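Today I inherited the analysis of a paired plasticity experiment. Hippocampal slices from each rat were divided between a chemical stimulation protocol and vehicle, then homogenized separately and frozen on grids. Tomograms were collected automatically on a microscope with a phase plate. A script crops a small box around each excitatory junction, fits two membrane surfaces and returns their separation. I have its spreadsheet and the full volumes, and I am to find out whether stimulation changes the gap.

Ordinarily I would run a paired test on the script's averages, but those averages could hide two kinds of object. Homogenization leaves some terminals attached to a closed postsynaptic sac and others to a torn sheet. The sacs generally keep near-native clefts, while the sheets can lie almost a third farther away with normal-looking densities. If stimulation alters how spines break, a different mixture will resemble plasticity. Neither pairing nor precise surface fitting removes that bias.

The cropped boxes hide the membrane edges, so my main task is to return to the full volumes. With treatment and width concealed, I will tag every postsynaptic side as sealed, open or uncertain. Then I will compute stimulated minus vehicle for each rat within each class, with sealed junctions as the main result.

I should also subtract sealed from open widths in every homogenate, since support for this offset is thin and our buffer may behave differently. Before calling any distance native, I will put intact synapses through the same script and confirm that the sealed ones match.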